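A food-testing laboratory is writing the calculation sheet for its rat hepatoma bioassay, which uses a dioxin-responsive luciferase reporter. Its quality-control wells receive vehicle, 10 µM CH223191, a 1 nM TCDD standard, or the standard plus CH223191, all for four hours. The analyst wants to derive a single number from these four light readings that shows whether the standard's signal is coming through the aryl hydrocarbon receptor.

Most people would simply calculate how much signal the antagonist removes, and here that is right. It misleads with agonists such as SU5416, which activate the receptor yet largely escape CH223191. This standard is TCDD, which is sensitive.

Each reading is baseline plus induction. Unblocked induction is therefore TCDD − vehicle, and remaining induction is combination − antagonist alone. Divide the second by the first to get the retained fraction. A low value supports receptor-mediated signaling. Reported blockade varies among labs, so confirm the drop in your own first runs.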